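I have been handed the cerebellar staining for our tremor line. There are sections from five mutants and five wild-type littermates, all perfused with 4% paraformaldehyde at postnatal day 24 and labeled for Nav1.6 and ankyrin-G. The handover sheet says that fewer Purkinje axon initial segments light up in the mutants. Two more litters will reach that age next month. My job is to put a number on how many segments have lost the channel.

Most people would code the existing slides and start counting. But paraformaldehyde or a weak antibody can leave a segment dark when it contains Nav1.6, probably through masked epitopes and low signal. The genotypes may be undercounted unequally, and blinding won't fix that. With glyoxal and a better antibody the whole gap could close, so I won't even write "reduced" until I have restained.

Here is what I'll do with the new litters.

1. I'll perfuse with PBS, followed by 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0, and postfix in that overnight.
2. The brains get one night in 10% sucrose and one in 30%, then I'll freeze them in OCT and cut at 20 µm.
3. I'll rehydrate and block for at least two hours in 10% goat serum and 0.3% Triton X-100 in 0.1 M phosphate buffer.
4. Having piloted Nav1.6 antibodies and dilutions on wild types, I'll apply the best with anti-Kv1.2 in blocking buffer overnight at room temperature.
5. Secondaries go on for two hours, with three ten-minute washes before and after, and then I'll mount.
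6. I'll find segments by the Kv1.2-positive basket cell pinceau around them, checking that both genotypes have pinceaux. Ankyrin-G is too crowded in the granule layer for easy identification.
7. For each mouse, I'll calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments.

Wild types should be almost all positive, with Nav1.2 undetectable. If their Nav1.6 count falls well short, I need better detection before comparing anything.

How much glyoxal helps apart from the antibody is unsettled. If old and new slides disagree, I can compare fixatives with one antibody and one landmark. And if the genotypes match, channel amount or sodium current could still differ, so any claim about function will need recordings.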